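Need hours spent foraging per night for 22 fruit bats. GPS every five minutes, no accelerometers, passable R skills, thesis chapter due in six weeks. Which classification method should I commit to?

Commit to a hidden Markov model on step lengths and turning angles, using moveHMM in R. It suits regular five-minute fixes, is familiar to examiners and should take about two weeks.

- Keep the fixes from roost departure to return, project them into metres and regularise to five minutes. Pad short gaps with missing values, and start a new track each night or after gaps over about 20 minutes.
- Fit all 22 bats together with gamma steps and von Mises angles. Start with three states: stationary, short movements among trees, and commuting. Try mean steps of roughly 15 m, 100 m and 1,500 m as starting values, adjusted to your histograms.
- Refit from about 25 sets of starting values. Use two states if the slow ones don't separate sensibly, since AIC tends to favour too many.
- Decode with viterbi(), count the non-commuting steps away from day roosts, and divide by 12 for hours. Exclude poorly covered nights, which would look like short feeding nights.
- Check a couple of nights per bat against satellite imagery or known food trees. For comparisons, use a mixed model of nightly hours with bat as a random effect.

The main catch is that fruit bats feed while perched, so the stationary state contains much of the feeding, and GPS can't separate that from resting in the same tree. Call your measure "time at foraging sites" and say so in the methods.

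If the model isn't giving believable tracks by the end of week two, switch to a residence rule, such as staying within 50 m for at least 15 minutes away from the roost. That is also the better choice if your fixes turn out very patchy. Rerun it at 25 m and 100 m to see whether your conclusions hold, and keep the last three weeks for writing.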